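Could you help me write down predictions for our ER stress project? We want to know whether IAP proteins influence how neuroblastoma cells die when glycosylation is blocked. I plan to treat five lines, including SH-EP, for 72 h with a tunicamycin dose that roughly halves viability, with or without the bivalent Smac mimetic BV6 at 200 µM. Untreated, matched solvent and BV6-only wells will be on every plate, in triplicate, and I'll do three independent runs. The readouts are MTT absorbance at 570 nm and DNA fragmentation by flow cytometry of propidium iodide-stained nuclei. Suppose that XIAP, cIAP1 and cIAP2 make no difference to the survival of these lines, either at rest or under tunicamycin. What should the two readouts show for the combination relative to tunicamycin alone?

If the three IAPs are irrelevant and BV6 acts only on them, the combination should match tunicamycin alone. Working backwards from a mistaken conclusion that IAPs matter, the weak step is assuming that selectivity at 200 µM.

BV6 degrades cIAPs at submicromolar concentrations and is normally used on cells at up to a few micromolar. The planned dose is roughly 20 to 200 times usual working levels. At that concentration, a large, hydrophobic molecule bearing basic amines is likely to damage membranes and lysosomes over 72 hours. An off-target action would be a modest concern at a few micromolar, but here it will probably dominate.

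Untreated and solvent wells would look fine. BV6-only wells would probably reveal heavy killing, but could not distinguish nonspecific toxicity from dependence on IAPs. Even if a line tolerated BV6 alone, sublethal damage could worsen ER stress. Normalising to BV6 alone also fails once almost nothing survives.

As planned, the combination will most likely give MTT absorbance far below tunicamycin alone, probably near the blank and similar to BV6 alone, even though the IAPs play no part. DNA fragmentation will probably rise, although rapid lysis could leave mostly debris and a deceptively small sub-G1 fraction. The concentration should be checked for a unit error, then titrated in each line over roughly 0.1 to 5 µM, with cIAP1 loss confirmed by blot. At a selective dose, both readouts should match tunicamycin alone under the stated assumption, and any difference should be checked with an unrelated Smac mimetic or IAP knockdown.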